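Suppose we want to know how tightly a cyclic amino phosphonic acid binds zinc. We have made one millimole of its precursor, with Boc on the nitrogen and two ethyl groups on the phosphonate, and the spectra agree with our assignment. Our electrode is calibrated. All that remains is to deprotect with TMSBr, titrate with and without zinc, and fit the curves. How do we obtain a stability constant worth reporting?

The fit assumes one ligand, so your most important decision comes at deprotection. Those ethyl groups leave as ethyl bromide, which can attack the newly exposed nitrogen at room temperature. You might expect a base-free mixture to keep that nitrogen protonated, but dry silyl chemistry need not generate enough acid. You could end up titrating two ligands, and simple desalting is unlikely to separate them.

We therefore put in 3-mercaptopropyl silica and triethylamine from the start. The base presumably helps the thiol intercept ethyl bromide, whereas base alone could make matters worse.

Per millimole, use 4 mmol each of thiol and triethylamine in dry acetonitrile under nitrogen. At a loading of 1.0 mmol/g, that means four grams of silica. Drip in 8 mmol of TMSBr at 0 °C and stir at room temperature until LC-MS shows completion. Filter, evaporate, hydrolyze in aqueous methanol, include aqueous methanol washings of the silica, and desalt.

Support comes from just one compound family, so rehearse on a small portion and check for N-ethylation by NMR and mass. Then titrate.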